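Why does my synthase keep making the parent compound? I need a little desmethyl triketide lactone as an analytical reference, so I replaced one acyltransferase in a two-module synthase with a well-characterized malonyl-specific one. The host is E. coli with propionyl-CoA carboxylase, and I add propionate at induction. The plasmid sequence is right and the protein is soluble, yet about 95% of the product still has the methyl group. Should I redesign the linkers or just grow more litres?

Your enzyme may be fine and simply short of substrate. Roughly, desmethyl/methyl equals the module's selectivity times [malonyl-CoA]/[methylmalonyl-CoA]. You are feeding the methylmalonyl-CoA pool, while the cell keeps malonyl-CoA low, uses it for lipids and runs short in stationary phase. One feeding condition cannot reveal whether the linkers matter, and more litres will give you the same mixture. Try this first.

1. Add matC, the malonate importer, and matB, the malonyl-CoA ligase, from Rhizobium trifolii. Malonate achieves little without them. A lacUV5-driven copy at a neutral chromosomal site saves a plasmid. The other importers, MadLM and MdcF, can harm the cells when induced.

2. At OD600 0.6 in rich defined medium, chill the cultures to 18 °C. Add IPTG to 0.1 mM, and propionate and neutralized sodium malonate to 20 mM each, then leave them shaking for six days. Your unswapped module still needs that propionate.

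3. Run the old and new strains, each with and without malonate. To refine the dose, vary malonate alone and watch both titre and growth, since high doses slow the cells.

4. Quantify both lactones and record their molar ratio with the strain and feed. You want more desmethyl lactone in absolute terms, dependent on both matBC and malonate. A ratio can also improve merely because the parent compound falls.

5. Assess the construct from the supplemented flasks. If little changes, check that malonyl-CoA increased, using LC-MS or a parallel RppA culture, whose flaviolin absorbs at 340 and 520 nm. If it did, linkers, folding and ketosynthase gatekeeping deserve attention.

A shift of over a hundredfold is possible, which would make your target the main product. Few domains have been examined this way, though, and you might get only around a milligram per litre, so size your preparation from a pilot. Also, leave bioH and biotin alone. Shutting off native malonyl-CoA synthesis is unnecessary, and your propionyl-CoA carboxylase requires biotin.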